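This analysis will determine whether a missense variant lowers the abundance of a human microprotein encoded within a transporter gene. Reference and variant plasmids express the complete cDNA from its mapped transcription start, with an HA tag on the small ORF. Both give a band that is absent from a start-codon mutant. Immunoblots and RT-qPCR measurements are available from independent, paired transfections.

A hasty comparison of raw bands would mistake unequal transfection for a variant effect. We will divide each loading-corrected band intensity by its normalized construct mRNA level, then report the geometric mean of the paired variant-to-reference ratios with a confidence interval.

Internal small ORFs can also give misleadingly low signals when plasmids retain only their Kozak context, because ribosomes may scan past a start deprived of native upstream sequence. Both of our plasmids retain that entire sequence, so this concern does not apply. We will analyze the existing constructs as planned.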